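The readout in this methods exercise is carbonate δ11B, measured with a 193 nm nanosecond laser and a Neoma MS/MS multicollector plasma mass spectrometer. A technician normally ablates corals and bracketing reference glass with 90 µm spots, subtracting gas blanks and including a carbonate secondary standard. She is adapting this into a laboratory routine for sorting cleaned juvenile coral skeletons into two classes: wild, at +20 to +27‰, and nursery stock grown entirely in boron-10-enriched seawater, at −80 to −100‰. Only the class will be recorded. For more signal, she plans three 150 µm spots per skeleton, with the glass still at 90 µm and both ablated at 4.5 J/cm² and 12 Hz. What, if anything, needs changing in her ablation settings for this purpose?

I need the measured 11B/10B to put each skeleton on the correct side of a gap. The nearest class edges are +20 and −80‰, so with a boundary at −30‰, a wrong call takes an error of at least 50‰.

Going from 90 to 150 µm gives about 2.8 times the area at the same fluence and repetition rate. That changes plasma loading and pit geometry relative to the glass, so bracketing may not cancel mass bias exactly. I'd expect an offset of the order of a few per mil. That would matter for reconstructing pH, but even 10‰ leaves the class unchanged.

Could something else at mass 10 make a wild coral look enriched? Scattered calcium and argon ions can raise the baseline there, and the gas blank misses the calcium part. But a 50‰ shift needs a spurious contribution of about 5% of the 10B signal. The MS/MS prefilter can reject those heavy ions, and a larger spot raises boron along with calcium, so I see no route to a jump that large. Her carbonate secondary standard would also expose a gross matrix offset.

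Could a real label be hidden? Nursery stock grew entirely in enriched water, so there is no unlabelled zone for a wider spot to hit. Carryover or contamination with wild-like boron would have to supply about half the signal to drag −80 to −30‰. With cleaned skeletons, blank subtraction and more sample signal, that isn't credible. Drilling through thin juvenile walls is little more likely than before, since depth per pulse depends mainly on fluence, and clipping a pore mostly just loses signal.

Detector range doesn't trouble me either, since boron at tens of ppm gives small beams, and tripling them leaves ample room on Faraday cups.

None of these approaches the margin, and matching spot sizes would only refine a number she won't record. I'd change nothing: three 150 µm spots per skeleton, glass at 90 µm, both at 4.5 J/cm² and 12 Hz.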